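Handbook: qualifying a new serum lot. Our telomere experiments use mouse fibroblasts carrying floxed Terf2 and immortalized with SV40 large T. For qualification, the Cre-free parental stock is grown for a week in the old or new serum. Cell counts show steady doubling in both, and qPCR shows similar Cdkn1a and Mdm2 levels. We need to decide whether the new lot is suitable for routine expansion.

1. Check for severe, lasting DNA damage. After TRF2 deletion, fibroblasts can induce p53 targets and arrest despite large T, because the p53 gene remains. This stock has no Cre, so TRF2 is intact and that trigger is absent.
2. Read the results as usual. Continued growth with level p53 targets is expected when large T restrains p53 in unstressed cells, so no further pathway analysis is needed.
3. Accept the lot if doubling time and morphology meet the normal criteria, since these reflect its suitability for expansion.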